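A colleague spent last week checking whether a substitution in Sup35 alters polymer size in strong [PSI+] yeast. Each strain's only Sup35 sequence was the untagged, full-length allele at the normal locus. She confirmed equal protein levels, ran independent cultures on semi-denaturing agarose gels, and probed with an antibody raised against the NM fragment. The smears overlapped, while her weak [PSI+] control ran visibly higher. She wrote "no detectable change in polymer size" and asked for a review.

Her reading is sound. Overlapping smears deserve suspicion when the cells also make a tagged prion-domain fragment, because that fragment can join the aggregates and remove a size difference. This can happen even with one matching copy under the native promoter, and it calls for a comparison in strains without the fragment.

Her cells make only untagged, full-length Sup35, so she already has the deciding comparison. NM was simply the antigen used to raise the antibody, which meets the polymers after they have been separated and transferred. It cannot have affected how they grew or were divided in the cell.

The ordinary checks are also in place. Protein levels match, independent cultures agree, and the weak variant shows that the gel can resolve a size difference. She should present the blot with lane profiles and keep her sentence as written. The word "detectable" properly allows for shifts below the gel's resolution, and she makes no claim about fragmentation rates. The figure can go ahead with these strains.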